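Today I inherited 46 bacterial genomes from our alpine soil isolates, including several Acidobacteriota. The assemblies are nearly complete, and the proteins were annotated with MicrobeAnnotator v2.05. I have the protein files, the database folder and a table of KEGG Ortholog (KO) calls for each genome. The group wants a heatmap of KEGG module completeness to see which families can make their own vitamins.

Before plotting, I need to know what counted as a call. KOfam profiles built from very few sequences have no bit score threshold, and this version accepts any hit to them, even at an e-value above 1. Plotting the tables directly could credit isolates with steps they lack.

So I will first open the profile metadata in that database folder, list every KO without a numeric threshold, and delete those KOs from all 46 tables. If a vitamin module needs one, I can score the profile against its own training sequences and restore hits reaching the lowest score. Otherwise, that module is unassessed.

The Acidobacteriota face the opposite risk too, since divergent homologs often miss existing thresholds. For each unannotated protein, I will collect unfiltered hits with an e-value of at most 1e-5 and at least half the threshold score, assigning a KO only when they all agree.

Then I can compute completeness from each protein's accepted hit with the lowest e-value. Rescued enzymes might use related substrates, so decisive calls will get alignment and gene neighborhood checks.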